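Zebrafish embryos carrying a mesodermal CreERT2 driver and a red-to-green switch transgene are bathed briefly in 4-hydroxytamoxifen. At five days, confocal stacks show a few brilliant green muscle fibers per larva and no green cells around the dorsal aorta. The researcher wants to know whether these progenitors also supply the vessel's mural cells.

Compare a second reporter in identically treated siblings before excluding mural cells. The reason follows from how labels are inherited.

Suppose n driver-expressing founders supply mural cells, each switching independently with probability p. The chance that none switches is (1 − p)^n. When np is well below one, most larvae show nothing. Brightness appears nowhere in this expression, and muscle may have more founders or stronger Cre activity. Because p can vary over tenfold between reporters, changing reporter can expose a missing fate.

Choose lines that can both be expressed in mural cells. Measure switched cells per live cell by flow cytometry, and take the ratio between reporters within several clutches. Confirm in double carriers if the colors are separable. Search stacks for rare clusters, comparing labeled mural-marker-positive cells divided by all labeled cells. Verify new labeling with independent markers, driver expression at induction, and untreated controls.

Rankings from mice cannot be assumed here. Since p stays below one, the labeled fraction of mural cells gives only a lower bound.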